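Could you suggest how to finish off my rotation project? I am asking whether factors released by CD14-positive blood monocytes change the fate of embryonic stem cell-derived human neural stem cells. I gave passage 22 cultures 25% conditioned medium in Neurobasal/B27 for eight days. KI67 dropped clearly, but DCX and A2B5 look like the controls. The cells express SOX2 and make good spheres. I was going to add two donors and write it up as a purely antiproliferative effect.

Change the recipient medium and the cell stock before adding donors. Neurobasal/B27 can let KI67 fall while concealing a differentiation response, and more donors would inherit that problem. At your passage, the A2B5 response may also be lost and the DCX response weakened. SOX2 and spheres do not guarantee responsiveness.

1. Recover a vial below passage 10.
2. Plate it in KnockOut DMEM/F-12 plus 2% B27, with Neurobasal/B27 alongside.
3. Give both the same conditioned batch at 5%, 12.5% and 25% for eight days. Pair every dose with identically incubated cell-free medium, and include a known differentiation inducer in each base.
4. Repeat independently, then fit each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment). The interactions tell you whether the base changes the response.

This advice rests on exploratory work in one line, so the comparison is also your check that it applies to yours. Call the effect purely antiproliferative only if the markers stay flat in young cells across media where the inducer works.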